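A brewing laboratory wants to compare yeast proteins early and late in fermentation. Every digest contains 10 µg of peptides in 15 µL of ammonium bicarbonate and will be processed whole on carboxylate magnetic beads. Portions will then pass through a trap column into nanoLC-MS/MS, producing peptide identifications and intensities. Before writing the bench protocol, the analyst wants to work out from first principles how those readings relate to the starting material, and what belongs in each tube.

The standard approach is to bind peptides to the beads with no additive, and its weakness is that some never come back, probably because they adsorb to surfaces. Whether this matters follows from how the signal arises.

1. A peptide's intensity roughly tracks the amount reaching the spectrometer. Its identification fails when too little arrives to give a usable spectrum.

2. In a simple model, let M be the mass entering clean-up and C the mass that surfaces can permanently retain. The fraction lost this way is at most about C/M.

3. With identical tubes, volumes and beads, C stays roughly fixed, so that fraction grows as M shrinks. This explains why inputs of about 10–250 ng, analysed with a trap, benefit from 0.01–0.1% mixed-length polyethylene glycol added as a carrier.

4. Here M is 10 µg, which is forty to a thousand times larger. C/M is correspondingly smaller, and a carrier offers no expected gain in identifications. The standard additive-free protocol is therefore the right one.

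5. The bead dose needs no scaling at this input. Add 6 µL of a washed 50 µg/µL suspension, made from equal amounts of hydrophilic and hydrophobic beads. The aqueous volume becomes 15 + 6 = 21 µL.

6. Binding calls for 95% acetonitrile. Solving V/(V + 21) = 0.95 gives V = 399 µL. Add that volume, mix with a pipette and allow 5 minutes, followed by 2 minutes of magnetic separation. Discard the supernatant.

7. Peptides stay bound in acetonitrile, so rinse the beads by resuspending them in 500 µL of it, twice.

8. Water releases the peptides, so collect two successive 54 µL eluates in 2% acetonitrile. Combine them and pellet stray beads at 20,000 × g for 10 minutes.

9. Concentrate and acidify the clear liquid as usual, and inject equal peptide loads from the two fermentation stages.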